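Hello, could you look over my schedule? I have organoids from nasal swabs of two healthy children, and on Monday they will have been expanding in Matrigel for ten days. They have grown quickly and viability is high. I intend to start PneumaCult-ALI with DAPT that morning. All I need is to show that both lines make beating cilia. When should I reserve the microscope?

Reserve it for 10–14 days after Monday, but postpone differentiation until Friday. Nasal organoids tend to grow solid, and without a cavity they show few moving cilia. On Monday and Wednesday, feed Advanced DMEM/F-12 with nothing except HEPES, GlutaMAX and penicillin/streptomycin, each at 1%, to open their lumens. On Friday, check that they have hollowed, then begin complete PneumaCult-ALI with 10 µM DAPT, renewed every other day. Labs have had mixed success with this, so run your original plan alongside and compare the percentage of all organoids beating.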